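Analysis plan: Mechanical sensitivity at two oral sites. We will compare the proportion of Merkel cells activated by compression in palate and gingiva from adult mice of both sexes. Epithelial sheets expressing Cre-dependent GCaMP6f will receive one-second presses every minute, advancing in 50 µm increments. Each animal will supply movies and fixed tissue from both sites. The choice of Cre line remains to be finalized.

**Cell identity.** We will use VGLUT3-Cre. The customary Atoh1-CreERT2 can label largely non-Merkel cells in oral epithelium, and because these also respond to compression, an apparent site difference could merely reflect different mixtures of labeled cells. Motion controls would not expose this error.

**Validation.** Whole mounts from each site will be stained for GFP and keratin 8. We will divide the double-positive count by the GFP-positive count for specificity, and by the keratin 8-positive count for coverage. Unless specificity among eligible cells is close to one, only individually confirmed cells will be called Merkel cells.

**Eligibility.** Regions will enclose single bodies of about 9–12 µm. Gingival cells must belong to clusters, as isolated labeled cells there are usually not Merkel cells. Nerve fibers, irregular patches, and cells without recovery will be excluded.

**Outcome.** Following registration, removal of defocused frames, and background subtraction, responses will be expressed as (F − F0)/F0, with F0 the prestimulus fluorescence. Among cells responding to 75 mM KCl, we will calculate the proportion activated by compression and compare sites within each mouse.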